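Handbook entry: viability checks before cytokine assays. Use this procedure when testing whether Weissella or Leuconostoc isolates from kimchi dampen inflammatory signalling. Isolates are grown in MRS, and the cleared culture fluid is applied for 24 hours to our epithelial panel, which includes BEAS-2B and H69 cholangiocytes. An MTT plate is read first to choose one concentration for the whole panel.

Culture fluid is largely broth, so each reading combines broth injury with any bacterial effect.

1. Titrate uninoculated, pH-matched MRS on every line, because existing guidance is sparse. About 3% can halve the BEAS-2B signal, and H69 needs roughly ten times more.
2. Include twofold steps from 4% to 0.0625%, since BEAS-2B may tolerate only a fraction of a percent.
3. Select a concentration at which broth leaves every line at least 90% viable, because controls cannot correct for overwhelming damage.
4. Only then divide sample viability by matched broth viability to estimate the isolate's contribution.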